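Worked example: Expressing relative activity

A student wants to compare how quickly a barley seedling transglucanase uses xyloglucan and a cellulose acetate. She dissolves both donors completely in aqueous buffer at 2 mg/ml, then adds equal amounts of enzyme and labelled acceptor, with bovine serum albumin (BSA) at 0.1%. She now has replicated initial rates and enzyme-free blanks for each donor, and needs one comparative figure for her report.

The standard calculation divides one blank-corrected rate by the other, and it can understate activity when a donor is insoluble cellulose. Fibres probably trap enzyme at 0.1% BSA, so such assays need a titration into the percent range on both donors and a retention check. Here, both polymers are fully dissolved, leaving no fibres to trap anything. The student should therefore keep her buffer and divide the corrected cellulose acetate rate by the corrected xyloglucan rate. She reports this as relative activity on the two soluble donors, with its uncertainty and the assay conditions.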